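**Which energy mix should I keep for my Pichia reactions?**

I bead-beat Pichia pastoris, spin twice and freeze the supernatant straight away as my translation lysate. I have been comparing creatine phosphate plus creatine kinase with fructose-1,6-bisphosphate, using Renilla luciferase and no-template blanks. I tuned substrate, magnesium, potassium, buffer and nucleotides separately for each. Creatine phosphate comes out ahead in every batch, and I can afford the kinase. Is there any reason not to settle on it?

**Best answer**

No, go ahead with creatine phosphate. This comparison can mislead when the lysate has been gel-filtered or dialysed. Fructose-1,6-bisphosphate depends on the lysate's own glycolysis, and desalting probably removes small molecules that the pathway needs. In that case, you would remake the lysate without desalting before rejecting it.

Your supernatant goes straight from the centrifuge to the freezer, so those molecules were never removed. You also tuned both systems, kept one reporter and repeated the result across batches. Take the ranking at face value and use your best creatine phosphate recipe.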